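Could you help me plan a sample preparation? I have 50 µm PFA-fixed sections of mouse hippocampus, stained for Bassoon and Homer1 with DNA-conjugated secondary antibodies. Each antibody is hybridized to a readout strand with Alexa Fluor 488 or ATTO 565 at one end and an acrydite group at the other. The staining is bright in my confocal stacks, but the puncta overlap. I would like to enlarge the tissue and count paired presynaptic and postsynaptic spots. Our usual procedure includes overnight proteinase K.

A dye stays in an expansion gel only while something ties it to the polymer. When the sole tie is a protein, as with HaloTag ligands, protease or hot SDS can release signal. For twofold expansion of such samples, lightly anchored brain sections in a high-acrylamide, low-acrylate gel can go straight into water unsoftened, although labs differ on cracking and a test section is needed.

Your dyes, however, sit on strands carrying acrydite, which joins the polymer directly. They will stay after the protein is digested, so use your usual procedure.

1. Prepare PBS containing 2 M NaCl, 8.6% sodium acrylate, 2.5% acrylamide and 0.15% bis-acrylamide, all by weight per volume.
2. Image a few landmarks in one section, and take that section through the procedure first.
3. Chill the monomer solution and add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and, last, 0.2% APS. Soak the section for 30 minutes at 4°C so that the mixture penetrates before setting.
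4. Polymerize in a humidified chamber at 37°C for 2 hours.
5. Trim the gel and digest overnight at room temperature with 8 U/ml proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 0.8 M guanidine hydrochloride. Thorough digestion matters most, because intact tissue would resist this strongly swelling gel and tear.
6. Wash in excess pure water, changing it every 20 minutes until swelling stops. Expect roughly fourfold expansion.
7. Mount on polylysine-coated glass and image with a water objective.
8. Find your landmarks again, divide their new spacing by the original spacing to get the expansion factor, and look for distortion.
9. Register the channels, segment the spots and count adjacent pairs. Divide the imaged volume by the cube of the expansion factor before reporting densities.

If that section is intact and bright, process the others.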